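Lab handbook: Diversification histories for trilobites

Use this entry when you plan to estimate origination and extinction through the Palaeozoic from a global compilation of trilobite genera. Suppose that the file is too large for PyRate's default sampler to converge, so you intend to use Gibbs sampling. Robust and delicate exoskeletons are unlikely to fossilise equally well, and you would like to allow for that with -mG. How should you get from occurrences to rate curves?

1. Start with Gibbs sampling and no -mG. This choice matters most. In PyRate v3, combining them gives occasional posterior jumps on some large genus-level brachiopod and bivalve datasets, even after a long, steady stretch. Without -mG, preservation rates and origination and extinction times on those data almost match Metropolis-Hastings estimates. Trilobites cannot be assumed safe, so begin with the same setup and check it in step 4.

2. Make ten age-randomised replicates to carry dating uncertainty into the results. Choose the preservation model with -PPmodeltest. For the time-variable Poisson model, set -pP 1.5 0, which lets PyRate estimate the rate parameter of the preservation prior.

3. Run 10 million iterations per replicate and discard the first 10%. Extend the runs until effective sample sizes exceed 200, so that summaries rest on enough information.

4. Before pooling, read each entire trace for late jumps and overlay the replicates' preservation rates bin by bin. Replicates may look steady and still disagree, and omitting -mG is not a proven cure for that. If they differ greatly, rerun the two furthest apart with new seeds and unchanged ages. This helps separate a sampling failure from sensitivity to the ages. Chains that disagree on identical ages have not converged and must not be pooled.

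5. For finer diversification rates than the Gibbs runs provide, extract mean origination and extinction times with -ginput. Run LiteRate for 200 million iterations and pool the replicates after burn-in. Bins without fossils can make LiteRate fail, in which case keep the Gibbs rates.

6. Report that the model ignores preservation differences among genera, because two samplers can agree and both be inaccurate when those differences are real. If the contrast between robust and delicate forms is your main question, first try Metropolis-Hastings with -mG on smaller subsets. For the full compilation, keep -mG off unless long independent runs with it agree.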